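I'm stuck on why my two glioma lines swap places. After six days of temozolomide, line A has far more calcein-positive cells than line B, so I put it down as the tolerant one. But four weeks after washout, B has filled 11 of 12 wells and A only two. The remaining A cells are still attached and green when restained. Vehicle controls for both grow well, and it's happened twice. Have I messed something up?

Probably not. Calcein shows which cells are alive, and temozolomide often leaves glioma cells alive but durably arrested. A has most likely become senescent, while B loses more cells but keeps survivors that divide, and a few of those can refill a well. For long-term regrowth on this schedule, B is the more tolerant line.

- Give the remaining A cells EdU for 48 to 72 hours and stain for senescence-associated beta-galactosidase. Large, stained, EdU-negative cells support senescence. Keep some wells a few more weeks in case they recover.
- Rank the lines by colony formation, seeding 200 to 2,000 cells per well in six-well plates across several doses and normalizing to vehicle plating efficiency.
- Re-treat the regrown B cells alongside the parental line. If they are now more resistant, check MGMT and mismatch repair proteins.

Report day-six viability and regrowth as separate results, giving regrowth as the fraction of wells recovered by four weeks, with a binomial confidence interval.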